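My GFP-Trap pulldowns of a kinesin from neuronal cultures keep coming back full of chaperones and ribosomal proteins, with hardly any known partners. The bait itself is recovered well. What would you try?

My best bet is that much of your bait is overexpressed and unassembled or misfolded, swamping the small pool bound to partners. I'd first bring it close to endogenous levels with less virus or a weaker promoter. Blot with an antibody against the kinesin to compare the two, and check that the GFP localises normally. If it is kinesin-1, missing light chain is a good sign of failed assembly.

Next, consider the tag position. N-terminal GFP folds while the long kinesin is still being translated, so the beads can capture nascent chains with their ribosomes and chaperones. A C-terminal tag avoids this, although it can disturb cargo binding. Ribosomes also simply stick through RNA. Treating lysate with RNase A (50 to 100 µg/mL) helps, at the cost of any RNA-dependent cargo.

The real partners may also be falling off, since cargo interactions are often weak or membrane dependent. Lyse in HEPES with 100 to 150 mM KCl, 2 mM MgCl2, 0.2% NP-40, and protease and phosphatase inhibitors. Clear at 20,000 g, bind for 30 to 60 minutes with just 10 to 15 µL of slurry, and wash three times quickly. Including 1 to 2 mM Mg-ATP helps release both Hsc70 from the bait and motor from microtubules, which could otherwise take it into the pellet.

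To tell these apart before more MS, split one lysate into untreated, ATP and RNase samples, with a matched GFP-only control. Blot input, pellet, unbound and eluate for bait, one known partner, Hsc70 and a ribosomal protein. Contaminants equally present with GFP alone are background. A partner in the pellet means poor extraction, while one left unbound suggests dissociation or little binding to begin with. Also rank your existing data by enrichment over control, if you have one, since abundance can bury real hits.

If partners still don't appear, crosslink the cells with 0.5 to 1 mM DSP before lysis, or switch to TurboID near the cargo-binding end, with a cytosolic TurboID control.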